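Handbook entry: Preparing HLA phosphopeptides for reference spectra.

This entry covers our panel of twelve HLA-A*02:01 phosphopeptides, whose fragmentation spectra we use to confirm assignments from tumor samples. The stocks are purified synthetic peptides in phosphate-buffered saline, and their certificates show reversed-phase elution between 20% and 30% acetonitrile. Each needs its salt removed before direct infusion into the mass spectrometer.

Use ordinary C18 desalting. Hydrophilic interaction cleanup earns its place with peptides immunopurified from lysates, where C18 can lose polar species and concentrate detergents or polymers that suppress ionization. These stocks contain only salt and synthetic peptides already known to bind reversed-phase material well.

1. Wet a C18 tip with acetonitrile, then equilibrate with 0.1% trifluoroacetic acid, because an unwetted bed binds poorly.
2. Acidify an aliquot to below pH 3 and load slowly, staying within the tip's capacity so that the peptide is retained.
3. Wash with 0.1% formic acid to remove salts, which cause adducts and weaken the signal.
4. Elute with 50% acetonitrile/0.1% formic acid. There is no β2-microglobulin to hold back, so there is no reason to use weaker solvent.
5. Infuse and confirm the precursor mass before fragmenting, so that each spectrum is filed under the right peptide.

Nuclease is unnecessary because no cellular DNA is present. Omit esterification too, since it serves to keep carboxylates off an iron column and nothing here is being enriched.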